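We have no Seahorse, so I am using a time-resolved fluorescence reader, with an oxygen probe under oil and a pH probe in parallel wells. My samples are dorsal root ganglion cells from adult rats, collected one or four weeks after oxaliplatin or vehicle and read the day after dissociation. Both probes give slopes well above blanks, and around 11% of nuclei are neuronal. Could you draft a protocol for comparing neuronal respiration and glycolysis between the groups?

Try the mixed culture before investing in purification. Although glia are numerous, they can contribute little to either oxygen use or acidification in this preparation, probably because the neurons are far larger. Changing the detector does not change that, and purification risks discarding large neurons.

1. Prepare one treated and one vehicle rat together. Spin each suspension through 15% bovine serum albumin to clear myelin and debris, then resuspend in medium containing 10% serum and cytosine arabinoside.

2. Seed both on one uncoated plate. Coatings may keep neurons from washing off.

3. Shortly afterward, wash some wells repeatedly with medium, for each animal and each probe. This is the key control, since most neurons detach while other cells grip the plastic. Work out the delay and wash number in a stained pilot.

4. After overnight culture, read washed wells, mixed wells and blanks together, at baseline and with identical stimulation. Convert the probe signals to background-corrected rates.

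5. Fix, stain with NeuN and DAPI, and count. A low washed rate is informative only if plenty of non-neuronal cells remain.

6. For each probe and condition, calculate non-neuronal share = (washed rate / mixed rate) × (non-neuronal cells in mixed wells / non-neuronal cells in washed wells). Any remaining neurons push this estimate upward.

7. Keep the mixture if that share could not plausibly account for the drug effect. Otherwise, enrich or describe the results as mixed-culture rates.

8. Normalize to total nuclei and analyze the animals as pairs. Compare neuronal proportions at both timepoints, since slipping from 10% to 8% would itself lower rates by about a fifth.

The evidence behind this approach is slim, so report only shares you have measured. Oxaliplatin may activate glia, washing may remove satellite glia, and glia may behave differently alone. The control also cannot show that RNA, protein or ATP in lysates is neuronal.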